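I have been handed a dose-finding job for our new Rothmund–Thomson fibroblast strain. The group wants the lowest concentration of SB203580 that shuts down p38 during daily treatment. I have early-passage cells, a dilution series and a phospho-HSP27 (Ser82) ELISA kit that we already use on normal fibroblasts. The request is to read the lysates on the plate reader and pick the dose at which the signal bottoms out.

What if it never drops? These patient cells can keep Ser82 phosphorylated with p38 already blocked, however well the kit behaves on normal cells. I could end up chasing that signal into needlessly high doses. I need p38's own substrate, so I will run every lysate on a total MK2 western, well separated around 45–50 kDa. Provided vehicle gives a doublet, I will pick the lowest dose that removes the activated upper band and spares the lower. I will use the ELISA only if it follows that change in this strain.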